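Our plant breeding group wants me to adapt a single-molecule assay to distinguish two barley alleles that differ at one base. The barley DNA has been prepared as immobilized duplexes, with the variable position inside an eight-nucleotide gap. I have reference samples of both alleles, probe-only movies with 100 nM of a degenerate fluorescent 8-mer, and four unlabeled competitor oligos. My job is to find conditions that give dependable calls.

I need to know how each competitor lowers the signal. It is tempting to hold dwell time fixed and just count arrivals, but a complementary oligo at 100–600 nM can also make each visit markedly briefer, without any engineered toehold. Counting arrivals alone would throw away that part of the contrast.

On each barley reference, I will titrate the matching oligo and a single-mismatch oligo separately from zero to 600 nM. At every point I will fit the dwell distribution and measure frequency. Where two components appear, I will use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with populations a₁ and a₂. Shorter exposures will check for overlooked visits, and a final run without competitor will check that the sites survived.

Localizations per molecule capture both effects, so I will optimize their contrast, starting near 300 nM. For well-sampled molecules, whichever of the four competitors leaves the fewest localizations identifies the allele.

The shortening has not held up in every lab, and my buffer may matter. If my references give flat dwell curves, I will model blocking alone.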